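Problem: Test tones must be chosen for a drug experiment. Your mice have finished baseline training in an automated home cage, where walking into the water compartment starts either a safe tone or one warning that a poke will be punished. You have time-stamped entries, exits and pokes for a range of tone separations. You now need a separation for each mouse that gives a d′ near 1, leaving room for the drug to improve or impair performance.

Solution: Screen out momentary visits before choosing the tones. On a histogram of safe-visit lengths, locate the sharp early peak with hardly any pokes. If it is present, remove all visits up to its end, applying that same limit to both tones, and recalculate d′.

Cause: Those mice were probably just passing through. Crediting them with withholding adds false alarms and understates sensitivity, so you would select separations that are too easy.

Check: Record the separations obtained with and without screening, and pilot both if they differ materially. Screening also removes some true retreats from the warning tone.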